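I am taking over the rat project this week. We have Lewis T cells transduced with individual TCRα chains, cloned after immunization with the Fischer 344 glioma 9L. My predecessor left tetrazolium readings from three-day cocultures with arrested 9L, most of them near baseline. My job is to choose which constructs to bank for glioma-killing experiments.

Those baseline wells do not establish an inability to kill. The glioma might trigger lysis while offering too little costimulation for division. In mice, tumor-only selection may lose roughly half the useful chains, but support for that estimate is slim, and rats could differ.

I will run arrested Fischer 344 splenocytes alongside 9L, giving the cells the same MHC haplotype on professional antigen-presenting cells. Lewis splenocytes, a Lewis tumor, and responders alone will define background. In each assay, a positive must significantly exceed its backgrounds and the allogeneic responses of untransduced and empty-vector cells.

My shortlist will contain every construct positive on either plate. Spleen alone would miss glioma-specific antigens, and demanding agreement would throw away still more.

Banking will depend on a 24-hour coculture with untreated fluorescent 9L at 2:1. I want the fraction of targets taking up propidium iodide to be significantly higher than with control T cells, with the Lewis tumor spared. Testing some constructs that failed both screens will help show whether my shortlist is still too narrow.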